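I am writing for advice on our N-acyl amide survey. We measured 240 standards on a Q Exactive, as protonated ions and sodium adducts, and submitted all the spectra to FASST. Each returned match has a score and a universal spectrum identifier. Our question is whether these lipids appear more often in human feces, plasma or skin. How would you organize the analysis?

A fast repository search scores simplified spectra, so a high cosine can coexist with strong peaks that your standard never produces. When a few headgroup fragments dominate, as many as nine hits in ten might fail on the complete data. The loss depends on the library, so you must measure yours, and browsing mirror plots will not repair it.

Put your effort into rescoring every match. Resolve each identifier to its original peak list and shelve those that will not resolve. Align query and hit within 0.02 Da, using each peak once and the same intensity scaling. The cosine is Σ(aᵢbᵢ)/√(Σa² × Σb²), with aligned peaks in the numerator and all peaks in the denominator.

Begin by retaining scores over 0.7 with at least three matched ions. Review two-ion sodium adducts manually, and tabulate survival for each query, because losses may be uneven.

After that, compare feces, plasma and skin, saying whether you counted spectra or samples. Isomers can still pass, so confirm key findings alongside your standards under identical conditions.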